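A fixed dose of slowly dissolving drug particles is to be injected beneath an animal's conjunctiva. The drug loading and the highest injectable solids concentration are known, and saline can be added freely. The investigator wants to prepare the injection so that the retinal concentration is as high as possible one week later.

Most people would first dilute to cover more sclera. Why can that disappoint?

Spreading may also increase removal by conjunctival blood vessels and lymphatics. A compact depot can deliver several times more drug to the retina.

What volume should the investigator start with?

Use the smallest reproducible volume, no lower than dose ÷ (drug loading fraction × maximum injectable solids concentration), and assay the expelled dose.

How certain is the benefit?

Evidence is limited and the mechanism remains unproven. Check by comparing small and large injections that differ only in saline.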